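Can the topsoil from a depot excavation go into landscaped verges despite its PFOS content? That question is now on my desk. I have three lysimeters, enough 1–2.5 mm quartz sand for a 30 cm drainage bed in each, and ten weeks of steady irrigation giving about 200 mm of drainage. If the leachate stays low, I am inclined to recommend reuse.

Low readings wouldn't justify that. Such a bed, once drained, holds PFOS back for months before the main rise begins, so a leaky soil could pass.

First I'll drip one PFOS solution, diluted to leachate levels, through miniature outlets with and without sand at my planned unsaturated flux. Should the extra lag consume much of my 200 mm, I'll try shallow and sand-free versions in small pots. The gain is uncertain, and I must check for fines and changed soil moisture. I'll extract whatever sand I use and judge reuse on its PFOS plus the leachate's.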